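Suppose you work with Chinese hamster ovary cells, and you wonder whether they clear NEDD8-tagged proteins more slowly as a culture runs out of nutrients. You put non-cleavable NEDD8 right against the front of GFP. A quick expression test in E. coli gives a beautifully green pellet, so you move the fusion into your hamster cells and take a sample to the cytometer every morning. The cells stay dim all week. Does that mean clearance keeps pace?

You can't tell yet. That direct fusion glows in bacteria but hardly at all in mammalian cells, so it could be piling up unseen. Put about eight residues of spacer between NEDD8 and GFP. Then test it in your hamster cells, where the fix isn't guaranteed. Block ubiquitin activation with 10 µM MLN7243 for two to three hours, and divide the gain in mean fluorescence by the gain in GFP blot signal. Compare with a proven destabilized GFP on that same blot. If yours falls severalfold short, redesign the spacer or rely on blotting.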